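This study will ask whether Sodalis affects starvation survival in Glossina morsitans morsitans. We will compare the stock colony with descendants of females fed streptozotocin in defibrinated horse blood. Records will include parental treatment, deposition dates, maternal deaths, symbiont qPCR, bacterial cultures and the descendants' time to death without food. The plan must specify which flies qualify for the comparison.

The comparison requires a breeding line, so founding mothers will receive 0.5 µg/ml at all meals from emergence onward. We exclude 2.5–20 µg/ml because the resulting ovarian atrophy caps output at a single larva per mother. Wigglesworthia density is unaffected by that damage and will not be accepted as evidence of reproductive health.

Our first analysis will divide larvae by surviving females within each cycle, comparing treated with untreated cages through at least the second. This also checks locally a dose known from only one colony. Any halt will prompt ovarian dissection and Wigglesworthia measurement.

No pupae will be discarded on birth order. A cohort qualifies for founding if exochitinase qPCR and microaerophilic culture detect no Sodalis while untreated controls test positive. Its Wigglesworthia-to-host and Wolbachia-to-host genome ratios must also resemble those of age-matched stock.

Qualifying flies will be intercrossed without drug, with clearance confirmed in their progeny and every two weeks thereafter. Survival curves will compare these untreated descendants with stock flies, matched for age and sex. Treated adults are ineligible because toxicity could masquerade as an effect of losing Sodalis.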